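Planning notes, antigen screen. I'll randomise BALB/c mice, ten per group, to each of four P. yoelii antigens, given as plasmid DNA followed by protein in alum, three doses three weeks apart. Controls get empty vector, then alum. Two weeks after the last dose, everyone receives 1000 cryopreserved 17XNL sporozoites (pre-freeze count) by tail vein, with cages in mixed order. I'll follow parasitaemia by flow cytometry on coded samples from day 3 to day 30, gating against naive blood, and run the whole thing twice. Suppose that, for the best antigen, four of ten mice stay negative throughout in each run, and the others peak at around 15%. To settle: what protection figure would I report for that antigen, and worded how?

The figure depends on a negative mouse being one that would otherwise have become infected. Freezing costs sporozoites much of their infectivity, and 1000 is the pre-freeze count, so could some challenges simply fail? Fresh P. yoelii sporozoites are very infectious intravenously in BALB/c mice, with roughly ten or a few tens usually sufficient. Even a tenfold loss leaves the equivalent of about 100. To miss 40% of mice by chance, the dose would have to average only about one successful parasite per animal, requiring a far greater loss. Controls also receive the same inoculum in mixed order, so such a failure would be obvious in them. I expect all of them to become infected, and their count goes beside the result.

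Follow-up to day 30 is long enough to catch delayed infections, so mice that stay negative count as sterilely protected. Those peaking near 15% count as unprotected for this endpoint, and I'll present their parasitaemia separately.

The two runs give 8 of 20, with a 95% confidence interval of roughly 22–61%. Against 0 of 20 controls, a two-sided Fisher's exact test gives p of about 0.003.

With the controls infected as expected, I'll report: "Immunisation conferred 40% sterile protection (8/20 mice; 4/10 in each of two experiments, versus 0/20 controls), defined as no detectable parasitaemia through day 30 after intravenous challenge with 1000 cryopreserved P. yoelii 17XNL sporozoites, counted before freezing."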